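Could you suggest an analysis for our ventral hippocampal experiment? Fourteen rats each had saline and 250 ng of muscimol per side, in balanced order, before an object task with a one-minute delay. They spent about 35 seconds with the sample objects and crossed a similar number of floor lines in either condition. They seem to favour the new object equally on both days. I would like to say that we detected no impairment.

A novelty score reflects a rat's condition and its exposure to the objects as well as its memory. That becomes a problem after ventral picrotoxin, which can bring on seizure-related behaviour and shorten sampling at doses described as subconvulsive. Your drug is muscimol, which strengthens inhibition, and your exposure and activity measures match. The standard analysis is appropriate.

1. Apply your preset exclusions, such as less than 5 seconds of exploration in either phase.
2. Divide novel minus familiar time by their sum for every session.
3. Run a paired comparison, and give the difference with its confidence interval.
4. Test the treatment-by-object interaction on the raw times, and confirm that the novel object was preferred.

If these agree with your impression, write that ventral muscimol produced no detectable impairment at this dose and delay. Keep the word "ventral", because dorsal inactivation can disrupt performance after just one minute. Findings vary among labs, so check how large a deficit your own interval still allows.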